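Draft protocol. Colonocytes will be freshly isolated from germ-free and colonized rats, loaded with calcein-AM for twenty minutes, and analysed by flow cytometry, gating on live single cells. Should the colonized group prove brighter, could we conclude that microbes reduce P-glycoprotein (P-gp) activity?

Comments. The signal is enzyme-made, and a treatment that alters the enzyme alters the apparent answer. Bafilomycin, for instance, can remove the stain for senescence from cells that remain senescent, probably by disabling the lysosomal enzyme behind it. Here esterases generate the fluorescence, so extra esterase would be misread as lost pumping.

In mice, colonization can strongly induce carboxylesterases while increasing P-gp, and rats may behave similarly. Single cells avoid the dye-trapping lumen of colonoids, but their brightness still cannot show which way P-gp changed.

1. Measure initial calcein-AM hydrolysis in lysates, per unit protein.
2. Do not trust inhibitor normalization alone, since faster hydrolysis can shrink that ratio too.
3. Load rhodamine 123, which needs no cleavage, then wash and compare its loss over time with and without tariquidar.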